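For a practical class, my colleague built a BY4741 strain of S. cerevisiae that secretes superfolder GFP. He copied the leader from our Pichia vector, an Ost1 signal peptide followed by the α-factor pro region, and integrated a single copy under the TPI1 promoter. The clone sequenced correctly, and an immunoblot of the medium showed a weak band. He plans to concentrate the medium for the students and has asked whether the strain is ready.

He should first rebuild it with Ost1 attached directly to mature GFP, keeping signal peptidase cleavage and dropping the pro region, Kex2 site and spacer.

The borrowed hybrid suits Pichia, where hardly any of this GFP goes to the vacuole. In BY4741, Vps10 diverts GFP there, and the hybrid suffers more than the direct fusion. Concentrating the medium cannot recover that protein. The pro region does hasten departure from the endoplasmic reticulum, but this adds no yield. Its real benefit is rescuing posttranslational entry, and Ost1 already delivers GFP cotranslationally.

Because findings vary among laboratories, he should blot medium and cells from single-copy versions of both constructs and check product size. He should also look for vacuolar GFP using FM 4-64. If it persists, he can remove Vps10 domain 1 and verify that carboxypeptidase Y remains intracellular.

If the class later adds mRuby2, the order may reverse. Each new protein needs Ost1 alone, the hybrid and the full α-factor leader compared for amount and processing.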